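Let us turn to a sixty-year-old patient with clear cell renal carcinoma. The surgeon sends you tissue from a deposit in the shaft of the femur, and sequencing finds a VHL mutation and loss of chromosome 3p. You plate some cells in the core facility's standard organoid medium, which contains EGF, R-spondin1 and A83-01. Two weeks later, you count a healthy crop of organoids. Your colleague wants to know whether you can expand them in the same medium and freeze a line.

To answer, ask what else in that specimen could form an organoid. When we cut a tumour out of a kidney, normal tubular epithelium comes along. It benefits from R-spondin1 and A83-01, which adult renal cancers generally do without, and it can outgrow them. With that material, we keep EGF and leave those two out.

But where did this tissue come from? It came from the femur. Bone and marrow contain blood cells, fat, vessels and stroma, but no normal kidney tubules, and indeed no native epithelium. The competitor that those omissions would hold back never entered your dish. So tell your colleague yes, and carry on with the medium that is working.

The procedure is the ordinary one. First, keep feeding every two or three days. Second, when the domes become crowded, recover the organoids and break them up, adding 10 µM Y-27632 to help the cells survive. Third, replate them in domes containing over 75% Matrigel, at a split of one to two or one to three. Expect to do that roughly every two or three weeks, although the culture sets the pace. Fourth, freeze several vials early and record the medium and passage number, so that anyone thawing them can reproduce your conditions.

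Fifth, authenticate the line, as you would any new model. Have a pathologist compare sections with the surgical specimen, confirm the VHL mutation and the copy number profile, and test for mycoplasma. You may see some fibroblasts spreading on the plastic early on. Watch them as you would in any primary culture, and transfer the organoids away from them when you passage.

Once those checks are satisfactory, expand the working stock and hand it over, together with the facility's standard recipe.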